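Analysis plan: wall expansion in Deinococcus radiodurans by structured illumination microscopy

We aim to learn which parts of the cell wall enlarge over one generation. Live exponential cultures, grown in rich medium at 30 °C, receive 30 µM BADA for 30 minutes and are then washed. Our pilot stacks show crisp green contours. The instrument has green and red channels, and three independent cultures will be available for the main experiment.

We will infer growth from lengths, because brightness would mislead us. This pulse marks peripheral wall but leaves growing septa essentially unlabeled, and finer resolution cannot recover dye that is absent.

1. Nile Red (15 µM) will be present for the final 15 minutes of labeling to reveal septa.
2. Separate aliquots will be imaged after washing and after one measured doubling in the incubator, since repeated two-laser exposure can halt growth.
3. Each time point will contribute 40–50 newly separated, symmetric pairs without fresh ingrowth.
4. At baseline, we will measure one cell's green arc and red-only septum. Afterward, we will measure green and red-only stretches around a daughter pair's exterior, omitting its new septum.
5. Arc lengths will come from fitted ellipses as ∫√(a²sin²t + b²cos²t) dt, with semi-axes a and b and parametric angle t.
6. Mann–Whitney tests will compare time points. Longer green arcs indicate peripheral expansion, and longer red-only arcs indicate expansion of septum-derived wall.

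Evidence for this pattern is limited, so we will verify dark starting septa and normal doubling. The interpretation assumes incorporated BADA stays put.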